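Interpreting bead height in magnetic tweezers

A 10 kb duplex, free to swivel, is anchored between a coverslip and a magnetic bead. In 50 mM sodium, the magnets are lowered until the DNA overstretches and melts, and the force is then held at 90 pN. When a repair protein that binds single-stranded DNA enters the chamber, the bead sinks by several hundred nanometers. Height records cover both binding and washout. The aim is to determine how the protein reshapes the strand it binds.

Magnets fix the total force on a tether, but they do not fix the force on each strand. After melting, the complement usually hangs on, mostly peeled and slack. If protein couples it to the loaded strand, tension falls to 45 pN in each, and the bead sinks without either being compacted. Work through the following steps before proposing a structure.

1. Fit bare single-stranded DNA in the same buffer to x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S). Typical values are 0.565 nm/nt for contour length L, 0.72 nm for persistence length p and 800 pN for stretch modulus S, with kT = 4.11 pN·nm.

2. Evaluate x(F) − x(F/2). Here it is about 0.05 nm/nt, or 500 nm overall. A similar descent makes coupling the leading explanation, while a lesser one may reflect incomplete coupling. Convert neither into length absorbed per protein.

3. Make the decisive measurement on a true single strand. Attach one strand to both glass and bead, digest its partner and check the bare tether against the model. Repeat at 90 pN in the same buffer. If most of the descent is lost, it depended on the second strand.

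4. Verify that the new tether is well occupied. Washout gives koff, and the binding rate kobs at concentration c gives kon = (kobs − koff)/c. Occupancy equals c/(c + koff/kon). If binding is irreversible, an oligomerization-deficient mutant can help.

5. Determine conformation from the single strand at several forces, since high tension suppresses compaction. Equilibrate at high force and fit a rapid release curve to separate L from p. Allow for secondary structure below about 10 pN.

This procedure infers coupling without observing it, and each protein needs its own test. The prediction does not hold if the complement has left, both strands were already taut, or the DNA overstretched into base-paired S-DNA.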